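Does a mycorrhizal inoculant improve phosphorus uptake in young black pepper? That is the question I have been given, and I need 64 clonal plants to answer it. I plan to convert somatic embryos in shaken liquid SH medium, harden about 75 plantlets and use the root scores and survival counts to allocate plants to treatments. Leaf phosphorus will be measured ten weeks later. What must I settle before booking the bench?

My replication depends on the sugar in the conversion flasks. With the usual 3% sucrose, pepper plantlets develop weak taproots and about half are lost in hardening, even after time on charcoal rooting medium. That would leave me far below 64 before I had inoculated anything. With 3% glucose they grow thick, branching taproots, and nearly all come through direct potting. That is known for Karimunda and Sreekara, and it is my first choice for another pepper cultivar too.

I still need 1% sucrose for bulking up, in the dark at 25°C, because the embryos hardly increase in 3% glucose. For conversion I will put about 50 mg of material, torpedo stage onward, into each 50 mL of hormone-free SH with 3% glucose. The flasks will shake under 16-hour days and get fresh medium after 15 days.

I will pot all 75 straight from the flasks on day 30, keep them under moistened clear bags for 15 days and book the inoculation bench from day 45.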